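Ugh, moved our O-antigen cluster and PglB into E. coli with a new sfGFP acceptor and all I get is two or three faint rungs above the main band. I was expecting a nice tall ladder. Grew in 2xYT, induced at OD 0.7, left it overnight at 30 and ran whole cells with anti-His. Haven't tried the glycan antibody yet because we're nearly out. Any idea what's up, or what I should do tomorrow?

My best bet is that glycosylation is working, but is inefficient and looks worse on that blot than it is. Long chains spread a little protein over many bands and transfer poorly, so whole-cell anti-His often shows only the bottom rungs.

Tomorrow, enrich before changing anything. Take the pellet from about 50 mL of culture, make a periplasmic extract or cleared lysate, bind it to nickel resin and elute in a small volume. Run a light and a heavy load on a gradient gel, fully boiled, and wet transfer. Include a control lacking PglB or the sequon if you have one, since rungs that persist there aren't PglB products. Save the glycan antibody for one narrow strip of this enriched sample, and keep the diluted antibody for reuse. Whole cells would confuse things because lipid-linked O-antigen also reacts.

If a tall ladder appears but stays faint, work on transfer efficiency. First check that your host lacks waaL, because the ligase competes for the same glycan. Then check that the acceptor has a periplasmic signal peptide and an exposed D/E-X-N-X-S/T sequon, where X isn't proline. sfGFP folds fast enough to get stranded in the cytoplasm or hide its site, so a DsbA signal peptide and a flexible terminal tag help. Try a fifth as much acceptor inducer at 25 °C, keeping PglB induction unchanged if you can.

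If the enriched sample still stops at three rungs, suspect polymerisation. Check that wzy is intact and that wzz came along, since it often lies outside the cloned cluster. If you have two or three sequons, each rung could even be one site carrying a single repeat. Silver staining LPS from a waaL-positive strain carrying the cluster will tell you: short LPS points to the cluster, while a tall ladder points to PglB or the acceptor.

If it's still unclear, swap in a proven acceptor such as AcrA or tagged EPA with everything else unchanged. If that is also poorly glycosylated and your host is K-12 with only waaL deleted, consider removing the leftover O-antigen genes wbbH through wbbL, provided your pathway doesn't borrow any of them. They can hinder glycosylation in some systems, but PglB can work well with them present and may not benefit, so compare both hosts side by side.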